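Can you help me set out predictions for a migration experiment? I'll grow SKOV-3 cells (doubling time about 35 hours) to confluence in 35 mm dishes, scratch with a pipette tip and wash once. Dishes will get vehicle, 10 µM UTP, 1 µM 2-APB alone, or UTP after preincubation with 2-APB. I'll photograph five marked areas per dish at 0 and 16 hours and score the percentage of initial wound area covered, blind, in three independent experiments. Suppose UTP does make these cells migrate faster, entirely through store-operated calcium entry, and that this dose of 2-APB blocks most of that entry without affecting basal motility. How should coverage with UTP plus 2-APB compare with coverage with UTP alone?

A scratch closes mainly because cells at its edges spread and crawl into the gap, with some contribution from division. UTP activates P2Y receptors, producing IP3 and releasing calcium from the endoplasmic reticulum. Depletion of that store opens calcium channels in the plasma membrane. Under your assumptions, this entry drives all the extra migration, so blocking most of it should remove most of the UTP effect while leaving basal movement intact.

Cell division deserves a quick estimate, because covered area cannot distinguish it from migration. With a 35-hour doubling time, cell number could rise by roughly 37% in 16 hours, and probably by less in a confluent sheet. Only divisions near the wound contribute much to closure, and that baseline growth occurs in every group. To overturn the comparison, the treatments would have to produce a large difference in division within less than half a cell cycle. That is unlikely here, especially as cells newly stimulated to cycle need many hours to reach mitosis.

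Coverage with UTP plus 2-APB should therefore be lower than with UTP alone, and close to or slightly above the vehicle value. Vehicle and 2-APB alone should be similar. The wound will still narrow in the combined treatment because basal motility continues. As a purely illustrative example, if vehicle gave 30% coverage and UTP gave 55%, you might see about 30% with 2-APB alone and 35% with both. The exact residual depends on how migration responds to the remaining calcium entry.

For the analysis, average the five areas within each dish and treat the three independent experiments as your replicates. Compare the gain from UTP over vehicle with the gain from UTP plus 2-APB over 2-APB alone. Your prediction is that the second gain will be much smaller.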